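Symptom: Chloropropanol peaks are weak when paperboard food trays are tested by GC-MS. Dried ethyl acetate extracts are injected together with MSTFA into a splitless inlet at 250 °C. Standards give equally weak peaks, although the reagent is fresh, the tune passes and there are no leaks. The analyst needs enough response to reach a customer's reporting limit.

The usual remedy is to keep the inlet hot for better vaporization, but that probably expels MSTFA, which boils near 130 °C, before silylation finishes. Lower the inlet to 100 °C instead. Expect less than half the response of a fully derivatized standard even then. If the inlet is programmable, ramp from 60 to 250 °C at 2 °C/s with 120 seconds splitless, which may give half or more. Reports from different laboratories disagree, so verify the fix by comparing raw peak areas at temperatures above and below 100 °C.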